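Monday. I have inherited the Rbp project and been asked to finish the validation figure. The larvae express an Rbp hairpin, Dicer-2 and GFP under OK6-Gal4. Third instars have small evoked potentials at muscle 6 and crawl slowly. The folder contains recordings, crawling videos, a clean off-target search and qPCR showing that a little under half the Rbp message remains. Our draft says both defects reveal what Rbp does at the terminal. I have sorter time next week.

I should measure unc-13, cac and Rim alongside Rbp before keeping that claim. Chronic Rbp RNAi can cut unc-13 message by about half and leave synaptic Unc-13A nearly as scarce as a direct knockdown would. It can pull down cac and Rim as well. Any of those losses could shrink evoked potentials, and nothing in the folder tests them.

So unc-13 gets first call on my cDNA, then cac and Rim, with stj if wells remain. Because we discuss crawling, I'll add Shaker, Shab, Hk, qvr and SKIP, which may fall as excitability compensates, plus para to flag a general decline. I'll also assay both GFP and Dicer-2, since equal GFP doesn't guarantee equal Dicer-2.

I need control crosses with the same driver, transgenes and insertion site, carrying a non-targeting hairpin. I'll set up unc-13 RNAi too, and run the full panel on sorted motor neurons from all three genotypes. That gives me a yardstick for unc-13 loss and shows whether Rbp falls in return, which it need not.

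For each transcript I'll take E^(control Ct − knockdown Ct), with E the amplification factor per cycle, then divide by the geometric mean of the corresponding αTub84B and EF1α values. The spread between independent collections will tell me how many I need to resolve a 30–50% drop. I won't reject our line for modest knockdown, as that much loss can accompany the disappearance of most release.

I can write "preserved" only where the confidence interval excludes a meaningful decrease. For anything reduced, I'll immunostain and sum its intensity inside each Brp-marked active zone.

If a partner is down, the draft must say "combined perturbation." A non-overlapping hairpin or Rbp mutant would address off-target silencing, and restoring the partner would test its share of the defects. That share and the mechanism remain unproven, and existing support rests on single hairpins, so I shouldn't swap our claim for "Unc-13 explains everything."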